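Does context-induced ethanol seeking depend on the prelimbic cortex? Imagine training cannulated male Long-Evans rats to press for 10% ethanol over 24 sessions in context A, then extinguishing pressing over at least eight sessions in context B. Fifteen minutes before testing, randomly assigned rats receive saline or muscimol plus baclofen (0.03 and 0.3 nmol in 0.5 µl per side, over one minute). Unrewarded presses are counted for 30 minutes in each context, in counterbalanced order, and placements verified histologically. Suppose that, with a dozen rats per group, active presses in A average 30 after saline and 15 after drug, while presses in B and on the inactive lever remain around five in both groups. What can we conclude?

A lever count reflects both the inclination to press and the ability to do so, so I first wonder whether the drug simply slowed the rats. If it did, with seeking intact, I would expect pressing to fall in context B and on the inactive lever too. Halving those counts would give two or three presses, yet both stay at five. Such low counts are an imperfect check, but thirty presses in thirty minutes is hardly demanding, and inactivating prelimbic cortex at this ordinary dose generally leaves rats well able to press. An impairment large enough to halve responding only in A seems unlikely.

I also consider spread, since histology locates the tips without mapping the drug. Half a microlitre could reach adjacent cingulate or infralimbic cortex. That blurs the anatomical boundary, but the strongest inactivation should still be prelimbic.

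I would conclude that prelimbic activity contributes to context-induced renewal of ethanol seeking. The A-minus-B difference falls from about 25 presses to 10, a reduction of roughly 60%, with the treatment-by-context interaction as the relevant test. Some renewal survives, so I would describe it as attenuated, without claiming that this region is indispensable or that its role is specific to ethanol.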